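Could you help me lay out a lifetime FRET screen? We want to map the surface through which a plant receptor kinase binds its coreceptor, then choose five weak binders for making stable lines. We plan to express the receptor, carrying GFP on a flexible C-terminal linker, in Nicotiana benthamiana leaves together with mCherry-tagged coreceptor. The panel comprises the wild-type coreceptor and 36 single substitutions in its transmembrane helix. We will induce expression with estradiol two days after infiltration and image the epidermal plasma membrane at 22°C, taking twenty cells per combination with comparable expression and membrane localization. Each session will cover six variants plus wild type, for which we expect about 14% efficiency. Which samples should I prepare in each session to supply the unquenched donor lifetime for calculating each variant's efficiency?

My starting point is receptor-GFP expressed without an acceptor. That assumes the coreceptor changes GFP's lifetime only through energy transfer, so I need to see whether that holds here.

Could binding itself alter GFP's surroundings? That would call for a reference containing untagged coreceptor. But this GFP hangs on a flexible cytoplasmic linker, its chromophore is shielded by the barrel, and the substitutions lie within the membrane. I see little reason for an appreciable shift, still less one that differs among variants.

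Could mCherry quench GFP simply through membrane crowding? It could, so a small efficiency need not mean residual binding. However, a noninteracting mCherry partner would give a potentially quenched reference, and with comparable expression and localization, crowding should contribute similarly across variants and largely preserve their ranking. Competition from native coreceptors should likewise be shared across the panel.

Could one reference serve all six sessions? Temperature is fixed, but leaf condition, autofluorescence and instrument response can drift. With an illustrative donor lifetime of 2.5 ns, wild type would shorten it by 2.5 × 0.14 = 0.35 ns. A drift of 0.05 ns would mimic 0.05/2.5 = 2% efficiency, enough to reorder weak binders, so I want a fresh reference each time.

I would therefore prepare one donor-only combination per session, the same receptor-GFP construct without coreceptor, alongside the wild-type pair and six variant pairs. Use the same plant batch, induction and imaging settings, and measure twenty cells across several leaves. Calculate each efficiency as one minus the ratio of the paired lifetime to that session's mean donor-only lifetime. I am confident that this standard reference is sufficient, and I expect wild type to come out near your 14%.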